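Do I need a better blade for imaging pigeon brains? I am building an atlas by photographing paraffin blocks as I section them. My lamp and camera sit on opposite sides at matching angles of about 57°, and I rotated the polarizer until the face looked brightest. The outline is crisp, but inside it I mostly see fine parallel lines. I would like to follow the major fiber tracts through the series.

Your pictures combine a mirror reflection from the cut surface with light returned by the tissue. At 57° you are at Brewster's angle for wax, where the reflection probably swamps the anatomy and mainly records the knife's finish. A new blade alone is unlikely to solve that.

Lift the lamp a few degrees and tilt it down toward the block, without touching the camera or polarizer. Use a broad, even source, and shoot one face containing tracts and gray matter at several heights. If structures beneath the surface appear, you have overshot. Shooting head-on would reveal them too.

Clamp the lamp where the tracts are clearest and deeper tissue stays negligible. Expect some lines to survive. Reduce those by normalizing columns against their neighbors or masking their Fourier band, sparing the center, along with median filtering.

Locate a known tract before thresholding, because moving the lamp can swap which tissue looks lighter. This advice rests on limited visual experience, so confirm it for pigeons with matching stained sections and look for smearing through the stack's depth.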